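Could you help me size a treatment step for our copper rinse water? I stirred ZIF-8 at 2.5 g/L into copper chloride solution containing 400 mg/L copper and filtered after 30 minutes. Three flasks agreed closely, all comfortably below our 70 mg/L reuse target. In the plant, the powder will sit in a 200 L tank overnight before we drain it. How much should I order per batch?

Measure dissolved copper over the full overnight hold before you order. ZIF-8 can capture copper quickly and then release some, probably because binding is weak and the framework collapses. Settled uptake can be 20–25% below the 30-minute value, which would put you above your target. Excess powder and matching flasks do not exclude this.

1. Repeat the test in your actual rinse water, filtering samples promptly at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, then at 6 and 24 hours and at your draining time.
2. Plot concentration against time. A rise beyond replicate scatter after a minimum means release.
3. Once several late points agree, calculate q = (C₀ − Cₜ)V/m from the initial and plateau concentrations, solution volume and starting powder mass.
4. Compare diffraction patterns of fresh and used powder to see whether it has transformed.
5. If the plateau misses 70 mg/L, change the dose and retest. Multiply the dose that passes by 200 L.

Laboratories report mixed results on this rebound, so let your own curve decide the order.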